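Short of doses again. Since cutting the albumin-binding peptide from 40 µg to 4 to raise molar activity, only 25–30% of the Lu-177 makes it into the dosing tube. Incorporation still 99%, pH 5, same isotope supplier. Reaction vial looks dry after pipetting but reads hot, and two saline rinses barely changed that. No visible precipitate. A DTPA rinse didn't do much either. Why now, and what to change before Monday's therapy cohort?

Your labeled peptide is almost certainly stuck to the vial, especially if it's ordinary glass. Albumin binders are lipophilic, and a wall that holds about 3 µg takes under a tenth of 40 µg but most of 4 µg. The failed DTPA rinse also argues against free lutetium.

Before Monday, I'd do this:

1. Rinse the hot vial with 100 to 200 µL of 50 to 70% ethanol and count both. Activity moving into the rinse confirms adsorption.
2. Test label 4 µg in low-binding polypropylene or silanized glass with 10% ethanol, and in parallel with 0.05% polysorbate 20 or 80. Try 15 µg alongside, since changing the surface may not be enough. Keep the volume small and include ascorbate.
3. Dilute with saline containing 0.05% polysorbate, added directly to the reaction tube. Keep injected ethanol below about 5%. Albumin at 0.1% also works, but add it only after heating and QC sampling.
4. Rehearse through to the syringe with the real holding time, counting each emptied container and aiming for over 90% recovery. Check radio-HPLC, and repeat it at full activity, since TLC misses radiolysis.

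If recovery stays poor, use 10 to 20 µg with the additives, or return to 40 µg. Work out the nmol per mouse first, as you may not need such high molar activity. Some cold peptide can even raise tumor uptake, though only a biodistribution will tell you for this tracer. On Monday, measure each syringe before and after injection, and keep peptide mass matched across groups.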